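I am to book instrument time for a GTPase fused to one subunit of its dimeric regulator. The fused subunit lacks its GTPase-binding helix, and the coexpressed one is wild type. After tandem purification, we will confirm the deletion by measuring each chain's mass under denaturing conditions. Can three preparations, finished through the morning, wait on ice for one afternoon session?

A wait gives samples time to become something else, as when a trifluoromethyl compound turns into an acid during slow crystallisation. This complex can shed its untethered subunit, which forms wild-type dimers that probably disguise a loss of activity. A normal rate would therefore mean little without proof that the complex stayed whole.

To mislead me, though, regrouping needs a readout that depends on which chains are together. Mine pulls them all apart first. Each chain weighs the same whichever neighbour it had, so even complete reassortment cannot change the answer. I'll book the single session, keep the tubes on ice, and compare each chain with its predicted mass.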